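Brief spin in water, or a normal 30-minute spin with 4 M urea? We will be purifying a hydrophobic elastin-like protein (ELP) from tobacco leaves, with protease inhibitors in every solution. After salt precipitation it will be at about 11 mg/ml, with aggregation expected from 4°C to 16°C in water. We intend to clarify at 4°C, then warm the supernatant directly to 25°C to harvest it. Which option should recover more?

Best answer: Leaf proteases are the usual concern, but your inhibitors address them in either option.

Both choices have to cope with a product on the threshold of insolubility, which must stay up in one step and come down in the next. Material only beginning to aggregate tends to be lost gradually, probably as its clusters settle. An additive that prevents aggregation may stop this loss, but can also disable the later harvest.

For you, water risks leaving some ELP with the leaf debris, whereas urea risks leaving nearly all of it in the warm supernatant that you pour away.

Start with the brief spin. A hydrophobic ELP at its onset can remain mostly in cold water, losing around a sixth in 2 minutes at 17,000 g and a third in 30, while 4 M urea can suppress its transition to at least 50°C. The evidence is narrow, and leaf components could change things, so test 2, 10 and 30 minutes and quantify ELP in both fractions on a gel. Loss should rise with time if your extract behaves similarly. Take the shortest spin that removes the leaf material.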